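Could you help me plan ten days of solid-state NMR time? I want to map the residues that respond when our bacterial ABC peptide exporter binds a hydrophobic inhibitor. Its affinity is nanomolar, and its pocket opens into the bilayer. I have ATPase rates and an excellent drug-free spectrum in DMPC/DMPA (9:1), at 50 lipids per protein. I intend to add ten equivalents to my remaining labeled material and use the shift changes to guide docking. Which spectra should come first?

Verify inhibition before you commit that material. I would provisionally expect your proposed sample to remain almost fully active, leaving you with little to map. DMPC/DMPA can demand a few hundred equivalents where native-like lipids need about ten, possibly because the drug enters it poorly. How widely this holds is uncertain, so use unlabeled protein to find out.

1. Prepare DMPC/DMPA and POPE/POPG (4:1) samples, each at 50 lipids per protein.
2. Measure ATPase activity from one to at least 300 equivalents, always after an hour at room temperature and against lipid-matched solvent controls.
3. Choose the lipid that allows inhibition at a low ratio. At 300 equivalents, drug could make up 300/(300 + 50), or 86%, of the membrane molecules, and shifts might report bilayer disruption.
4. Put the labeled protein into that lipid and confirm its basal activity and fingerprint. A familiar fingerprint alone does not demonstrate drug sensitivity.
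5. Acquire a fresh drug-free reference first, then the spectrum at the verified dose. Reusing the old reference could feed lipid-induced shifts into your docking.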